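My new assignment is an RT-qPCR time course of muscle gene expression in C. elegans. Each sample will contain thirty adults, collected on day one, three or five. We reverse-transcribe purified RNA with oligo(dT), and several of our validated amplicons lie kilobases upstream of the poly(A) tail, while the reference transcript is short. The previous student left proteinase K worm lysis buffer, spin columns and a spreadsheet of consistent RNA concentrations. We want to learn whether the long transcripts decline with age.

This assay needs RNA that is unbroken from the tail to the amplicon. Breakage would cost my long targets more signal than the short reference, and I might read that as lower expression.

That makes the way I open the worms my main decision. A warm soak in detergent and proteinase K can degrade RNA substantially, even if I homogenize and purify afterward. Recovery stays about the same, so the spreadsheet cannot tell me whether it happened.

I will put washed, intact worms straight into RLT with 1% beta-mercaptoethanol and bead-mill them immediately, with no softening step. The bead ruptures the cuticle while guanidine disables the released nucleases. I will begin with two 2-minute runs at 20–30 Hz, spin down the debris, and column-purify the supernatant. This should preserve the transcripts without sacrificing yield.

I cannot assume those settings suit every age. Before the time course, I will run triplicate pools of each age through fluorometry and capillary electrophoresis, requiring an RNA Quality Number of at least 8.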